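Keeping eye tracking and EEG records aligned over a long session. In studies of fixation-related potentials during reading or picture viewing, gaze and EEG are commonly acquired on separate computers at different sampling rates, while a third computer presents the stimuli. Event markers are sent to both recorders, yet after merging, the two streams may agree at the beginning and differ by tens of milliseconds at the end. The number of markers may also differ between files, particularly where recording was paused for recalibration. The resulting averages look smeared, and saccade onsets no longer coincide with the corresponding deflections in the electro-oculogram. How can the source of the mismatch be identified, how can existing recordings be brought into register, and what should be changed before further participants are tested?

A gradually growing mismatch is most likely clock drift, since a difference of just 10 parts per million gives 36 ms per hour. Pauses can add jumps and missing markers.

1. Match markers by code and interval pattern, never by position in the list, and plot the time difference between recorders across the session. A slope indicates drift, steps indicate pauses or lost samples, and scatter indicates marker jitter. The stimulus log shows which file lost events.
2. Discard unmatched markers and regress EEG time on tracker time, separately for each uninterrupted segment. Use these fits to remap gaze samples and events. The EYE-EEG toolbox for EEGLAB handles linear alignment, and residuals should be within about one sample of the slower recorder.
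3. Cross-correlate horizontal gaze with the electro-oculogram early and late in each segment. A constant lag suggests a fixed filter or transmission delay and can be subtracted. Where markers are unusable, matched saccade onsets can serve as anchors.
4. For future sessions, split one hardware trigger to both recorders, with pulses of 5 to 10 ms and distinctive codes every few seconds and around each pause. Keep the EEG running during recalibration. If available, also feed analogue gaze into a spare EEG channel.

Confirm the alignment in a full-length pilot before testing anyone else.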